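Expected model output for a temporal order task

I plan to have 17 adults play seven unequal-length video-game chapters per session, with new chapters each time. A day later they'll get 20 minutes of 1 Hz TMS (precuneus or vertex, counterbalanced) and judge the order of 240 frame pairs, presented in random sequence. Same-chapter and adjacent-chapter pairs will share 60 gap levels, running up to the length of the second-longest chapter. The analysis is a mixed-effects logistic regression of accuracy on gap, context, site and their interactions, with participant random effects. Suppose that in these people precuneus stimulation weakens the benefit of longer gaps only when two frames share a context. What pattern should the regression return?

Let's follow a frame pair from gameplay to coefficient. It is drawn from one chapter or two adjacent ones, remembered overnight, judged after stimulation and entered as correct or incorrect. Longer gaps should generally make order easier, so we start with positive slopes of log-odds against gap.

At the sampling step, we lose the short chapters from the longest same-chapter gaps. Those pairs must come from the two longest chapters, often near their beginnings and ends. Exposure or primacy could therefore alter the gap slope and its dependence on context. But the same sampling rule applies at both sites. To fake a site-specific effect, more memorable chapters would have to fall consistently in one stimulation condition, which counterbalancing site against chapter set makes unlikely. We should interpret the baseline gap-by-context term cautiously, but our main contrast holds.

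At retrieval, the TMS effect may fade over 240 trials. Because the pairs come in random sequence, that fading affects all gaps and contexts alike. It could shrink our effect, but shouldn't reverse it or move it to the other context.

Now we draw four lines. For same-chapter pairs, the vertex line rises and the precuneus line is flatter. For adjacent-chapter pairs, the two sites have about the same slope. The regression should therefore return a three-way gap × context × site interaction, with a gap × site effect for same-chapter pairs and little or none for adjacent-chapter pairs.

If we take vertex and adjacent-chapter as reference levels, the gap coefficient should be positive, gap × site near zero and the three-way coefficient negative. With same-chapter as the reference, gap × site becomes negative and the three-way term positive. We don't need a main effect of site, and whether the interaction reaches significance with 17 people depends on its size.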